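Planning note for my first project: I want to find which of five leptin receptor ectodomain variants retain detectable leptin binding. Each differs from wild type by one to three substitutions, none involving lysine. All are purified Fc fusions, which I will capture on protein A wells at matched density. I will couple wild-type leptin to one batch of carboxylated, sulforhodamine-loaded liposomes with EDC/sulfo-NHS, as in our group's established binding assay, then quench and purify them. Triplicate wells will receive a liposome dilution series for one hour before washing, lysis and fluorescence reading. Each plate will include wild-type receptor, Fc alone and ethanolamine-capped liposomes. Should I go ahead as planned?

Your most plausible route to a wrong answer is the coupling chemistry. EDC/sulfo-NHS attaches leptin through its lysines and amino terminus, which could obscure the receptor-binding surface on some molecules. However, you are using wild-type leptin in an established assay, and every variant sees the same liposome batch. Any serious loss of activity would show up in the wild-type receptor wells. The substitutions are on the receptors, which only meet the liposomes after quenching and purification, so they cannot change the coupling.

A variant could also look negative because less of it is on the plate, but you are matching capture density, and protein A holds each fusion through the same Fc. A substitution might disrupt folding instead of a direct contact, although that variant would still have lost binding, which is what you are asking. As for false positives, Fc alone reveals sticking to the tag or well, and ethanolamine-capped liposomes reveal binding that does not depend on leptin.

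That leaves avidity. Each liposome carries many leptin molecules, so a considerably weakened receptor could retain about as much fluorescence as wild type. This would matter if you were ranking affinities or claiming that a substitution has no effect. You are asking which variants retain detectable binding, and for that purpose multivalency helps by keeping weak binders attached through the washes. The dilution series will show whether their signal rises above the controls with dose.

I see little risk of this design misleading you on that question, so go ahead as planned.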